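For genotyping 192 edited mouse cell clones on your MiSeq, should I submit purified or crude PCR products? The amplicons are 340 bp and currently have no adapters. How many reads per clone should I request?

Submit purified products, with adapter tails added first, because bare amplicons cannot bind the flow cell. I'd request about 2,000 to 5,000 read pairs per clone, aiming for at least 1,000 usable, which is ample for calling alleles and spotting mixed clones.

1. Reorder your locus primers with Illumina adapter overhangs. Repeat the PCR from genomic DNA for about 25 cycles, or reamplify diluted existing products for 8 to 10. Include parental and no-template controls.
2. Clean up with 0.8 volumes of SPRI beads to remove primers and dimers.
3. Add dual indexes in about eight cycles, allowing enough combinations for all 192 clones plus controls.
4. Pool roughly equal amounts, bead-purify again, and check size and concentration. Expect a library of around 475 bp.
5. Request 2 × 250 reads with 10 to 20% PhiX, since amplicons have low diversity. A v2 Nano run, at up to about a million pairs, should suffice if pooling is even.

If you'd rather not reorder primers, adapters can be ligated to purified products, although that usually costs more at this scale. Confirm submission volume, concentration and whether cleanup and indexing are included before preparing the plates.

CRISPResso2 handles the analysis in batches. Check apparently homozygous keepers by longer PCR or copy number, because a large deletion can hide the second allele.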